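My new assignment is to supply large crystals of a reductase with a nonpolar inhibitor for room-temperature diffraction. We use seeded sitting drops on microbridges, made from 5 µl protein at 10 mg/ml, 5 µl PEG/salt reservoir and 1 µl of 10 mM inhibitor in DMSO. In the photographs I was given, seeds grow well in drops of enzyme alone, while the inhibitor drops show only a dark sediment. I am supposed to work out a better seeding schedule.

Pictures like these often arise when a compound leaves solution as its DMSO mixes into water. These drops hold about 0.9 mM inhibitor, from 10 mM times 1 µl over 11 µl, in a salty liquid where DMSO has little solvent power left. The resulting precipitation can stop growth, and extra seeds will not dissolve it. A bigger drop is no protection, since the dilution is the same.

So my first variable will be the liquid that carries the inhibitor. Using less compound might clear the drops, but it could also leave me with large crystals and half-empty sites.

First I will blend 400 µl PEG 400, 250 µl Cremophor EL and 245 µl ethanol with 100 µl water and 5 µl of 1 M Tris-HCl pH 8.0. Next I will take up dry inhibitor in the blend at 10 mM. The microliters per milligram are 100,000 over the molecular weight, so at 455 I need about 220 µl. The hope is that Cremophor micelles will keep hold of it after mixing.

The dose is 0.2 µl per 2 µl, so I will add 1 µl after combining 5 µl each of protein and reservoir. Then I will equilibrate and seed as before, with DMSO bridges on the same tray.

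For each solvent I also want one bridge with buffer replacing enzyme and another with blank solvent replacing stock. Sediment in the former would support my suspicion about solubility. Sediment in the latter would suggest that the enzyme objects to the solvent or reservoir.

This blend is only a starting point, with scant evidence and an unproven mechanism. I will collect data from an early crystal and inspect an omit map before growing more. If the DMSO bridges produce bound crystals after all, I have no reason to switch.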